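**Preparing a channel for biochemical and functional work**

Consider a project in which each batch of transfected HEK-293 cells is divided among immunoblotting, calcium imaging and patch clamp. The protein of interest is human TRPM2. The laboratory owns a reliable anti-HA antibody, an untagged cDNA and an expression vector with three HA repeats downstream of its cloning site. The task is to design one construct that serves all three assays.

The reading frame should end after a single HA epitope. Using the whole cassette yields a channel that reaches the plasma membrane at the expected size, yet has almost no H2O2 response and greatly diminished ADP-ribose currents. Interference with the C-terminal NUDT9H gating domain is the probable explanation. With one epitope, function is largely retained.

Design the reverse primer to replace the native stop with a short in-frame junction, one HA copy and an immediate stop, all ahead of the cloning site. Verify by sequencing that the vector repeats fall after this stop.

Evidence for full equivalence to wild type is lacking, so test the product beside untagged and mock-transfected cells. Image Fura-2 responses to 10 mM H2O2, then record with 0.2 and 0.6 mM ADP-ribose at equal pipette calcium. Express peak currents per unit of cell capacitance.

Finally, establish that the lone epitope is visible after surface biotinylation. A weak band calls for more protein or better blotting conditions, since extra repeats would put channel activity at risk.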